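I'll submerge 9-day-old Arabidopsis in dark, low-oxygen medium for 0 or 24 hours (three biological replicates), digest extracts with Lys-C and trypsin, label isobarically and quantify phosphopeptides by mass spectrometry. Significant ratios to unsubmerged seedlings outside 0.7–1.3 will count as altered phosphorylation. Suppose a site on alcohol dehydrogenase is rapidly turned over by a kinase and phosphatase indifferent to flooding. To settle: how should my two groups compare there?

Let's start with what we measure: a phosphopeptide's signal reflects the amount of protein multiplied by the fraction phosphorylated. With a fast kinase and phosphatase that ignore flooding, and assuming neither is saturated, that fraction stays constant, and new molecules quickly reach it.

Now we ask what else the low-oxygen medium does. It switches seedlings toward fermentation, and alcohol dehydrogenase is a classic induced protein. We need only a 30% increase to cross our cutoff, whereas 24 hours could give roughly a doubling or more. Loading equal total peptide won't correct this, because the enzyme's share of the total has risen.

Could processing hide the increase? Lys-C and trypsin should cut the same sequence alike in both groups. Isobaric labels do compress ratios when other peptides are co-isolated, but a doubling would need about 70% unchanged background in the control signal to shrink to 1.3, which would be severe interference.

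We should therefore expect a higher signal in submerged seedlings, probably above 1.3, and our rule would call it altered phosphorylation even though occupancy is unchanged. To separate the two, we should quantify an unenriched portion of the same labeled digest and divide the phosphopeptide ratio by the protein ratio. That corrected value should be near 1.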